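Lengthening a run of repeated yeast genes is the aim of the first method I've been reading about. Cas9 nicks both flanks, but two strong guides can add fewer repeats than a strong and a moderate one, possibly because coincident breaks frustrate repair.

The second digests transfer RNA on capture beads for mass spectrometry. Beads in excess of the probe's needs can depress the signal, perhaps by interfering with digestion. In both, the best yield comes short of maximum effort.

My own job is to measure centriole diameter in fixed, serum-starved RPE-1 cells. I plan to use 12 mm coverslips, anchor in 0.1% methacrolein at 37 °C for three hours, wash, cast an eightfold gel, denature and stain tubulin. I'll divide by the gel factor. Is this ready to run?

I've set one reaction generously without trying less, which is how a peak gets overshot. My hours of anchoring correspond to the second strong guide or the extra beads, in pattern only, and my yield is local swelling. Centrioles treated this long expand about fivefold, probably through overfixation, so I'd report them roughly 40% too narrow.

The timing must change. This treatment peaks at 7–10 minutes, and rings are already about 15% smaller at twenty. I'll set a timer for eight minutes, then immediately start three five-minute PBS washes. In control cells, I'll measure about 20 end-on rings, whose mean over the known native diameter should equal the gel factor.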